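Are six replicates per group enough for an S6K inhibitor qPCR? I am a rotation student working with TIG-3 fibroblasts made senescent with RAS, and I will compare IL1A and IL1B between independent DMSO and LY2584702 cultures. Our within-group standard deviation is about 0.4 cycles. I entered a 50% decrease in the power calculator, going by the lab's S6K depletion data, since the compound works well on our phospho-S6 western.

Probably not, because 50% is too hopeful. In RAS-induced senescence, LY2584702 can erase the phospho-S6 signal with only a small dip in IL1A and IL1B. Meanwhile, depleting just S6K1 or S6K2 lowers cytokines and scarcely touches that signal. Your western shows that the compound is active, but cannot forecast the qPCR.

Enter 20% as a provisional guess, knowing you may see no change. That gives δ = −log2(0.8), or about 0.32 cycles. For 80% power at two-sided α = 0.025 per gene, you need 19(σ/δ)² + 2 per group, which is about 32 with your σ of 0.4.

Splitting each induction between DMSO and drug may save work. Get the standard deviation s of the paired ΔCt differences from a pilot, then use 9.5(s/δ)² + 3 pairs. You need that pilot anyway, as the weak response is documented for only this compound in one fibroblast model.

Add S6K1/2 knockdown and 25 nM Torin1 as positive controls, and check that LY2584702 preserves phospho-4EBP1 and growth arrest. If those checks pass, a small response is credible, though S6K may still matter.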